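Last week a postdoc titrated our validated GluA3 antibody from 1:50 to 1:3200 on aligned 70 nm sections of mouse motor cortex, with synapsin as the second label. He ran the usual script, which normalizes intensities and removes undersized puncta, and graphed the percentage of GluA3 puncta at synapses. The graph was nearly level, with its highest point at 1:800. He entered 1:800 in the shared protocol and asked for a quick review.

The graph does not justify that entry, because it cannot show how many synapses were missed. He expected a weak stain to announce itself by sinking into background. With a validated antibody and this sort of script, however, puncta tend to disappear everywhere at once. The percentage can stay level over roughly a hundredfold dilution while the synapse yield drops about two- to eightfold. His small peak may well be noise.

He can redo the choice without new staining. For every stack, he should count GluA3 puncta paired with synapsin within a 0.6 µm window, using the same visually checked probability cutoff, with 0.9 as a starting value. He should divide each count by the imaged area times the stack thickness and graph that density against dilution. The protocol should specify a dilution before the decline, unless a weaker stain raises the percentage substantially.

This behavior has not been widely replicated, so his own density curve should decide. His percentages will be useful when we compare this antibody with another against GluA3.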